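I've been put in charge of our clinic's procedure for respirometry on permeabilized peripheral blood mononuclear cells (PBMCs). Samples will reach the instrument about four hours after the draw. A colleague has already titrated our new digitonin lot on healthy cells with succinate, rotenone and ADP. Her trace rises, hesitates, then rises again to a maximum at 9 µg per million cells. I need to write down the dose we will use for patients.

A trace like hers develops as digitonin opens plasma membranes and lets succinate and ADP reach the mitochondria. In PBMCs this response has two phases, and the amount giving the maximum is more than a full assay tolerates. If I copy down 9, uncoupled capacity (E) will probably come out beneath ADP-stimulated capacity (P). That would be an artifact, since the respiratory chain must be capable of the rate it has just delivered.

Her curve therefore only tells me to search lower. The decision must come from whole runs.

I'll use healthy donors' cells at four hours, because waiting makes them more sensitive to detergent. Each 2 mL chamber gets at least 10 million cells and a single dose of 2, 3, 4, 5 or 6 µg per million, together with pyruvate and malate. About 15 minutes later, I'll supply ADP, glutamate and succinate and read P. Next I'll raise FCCP gradually and read E. Oligomycin stays out, and the steps stay small, because oligomycin and excess FCCP can each depress E. Rotenone and antimycin A finish the run, giving the background to deduct from both.

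Then comes the part that matters most, which is plotting both capacities against dose. Where E sits above P, some cells are probably still closed to ADP. Where E slips under P, I have probably gone too far. Where both have sunk, the dose is excessive however good the ratio looks. I want E/P nearest 1 with both still high, probably somewhere from 3 to 6.

This rule has had little independent testing, and the inhibition is unexplained, so I'll repeat the check across donors and with each lot. The procedure will flag either ratio, E/P or P/E, below 0.8 and require exclusions to be reported. Unusual patient samples get rerun at nearby doses, since disease could produce a real gap.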